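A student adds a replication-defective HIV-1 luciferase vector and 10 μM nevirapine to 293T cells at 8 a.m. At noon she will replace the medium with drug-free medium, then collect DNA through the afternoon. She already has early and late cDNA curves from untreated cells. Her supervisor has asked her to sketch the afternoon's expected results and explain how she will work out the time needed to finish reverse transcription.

**Question 1. What should her sketch look like?**

It should be flat or slowly rising for the first few hours, shallower than the untreated culture's initial rise, with late products more suppressed than early ones. A catch-up burst would require the stalled particles to remain competent and resume promptly. After this kind of exposure, synthesis can instead stay inhibited. The evidence is narrow, so she must measure how large the shortfall is and how long it lasts.

**Question 2. Why is reversible binding no guarantee of a noon restart?**

The relative synthesis rate is about 1/(1 + C/K), where C is the remaining drug concentration and K is near 0.1 μM. Retaining 1% of her dose gives half speed, and retaining 10% gives about one-eleventh. Particles also decay while waiting. At an assumed 0.3 per hour, the surviving fraction is exp(−0.3 × 4), or about 30%. Even allowing for decay can leave a prediction too optimistic, and these calculations do not establish the cause.

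**Question 3. What must she do before timing anything from noon?**

Above all, she must measure recovery. She should run untreated, pulsed and continuously treated wells with matched medium changes, the last to reveal synthesis leaking through the block. She should assay both products at noon, hourly afterward and the next day, which separates delay from loss. With everything normalized to one untreated reference, she can compare the afternoon slope with the untreated initial rise.

She should also vary dose, washing and pulse length. A benefit from washing suggests carryover, while a larger deficit after longer pulses suggests particle loss. If a fitted model overshoots the afternoon points, she should try a lag or a fraction that never restarts, then test it on a schedule withheld from fitting. Noon counts as a synchronized start only if the restart proves prompt.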